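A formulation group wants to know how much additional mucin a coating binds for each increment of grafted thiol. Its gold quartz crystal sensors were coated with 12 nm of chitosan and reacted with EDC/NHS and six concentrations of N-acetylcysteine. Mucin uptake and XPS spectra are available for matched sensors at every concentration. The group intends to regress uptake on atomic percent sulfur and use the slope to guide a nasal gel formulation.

The desired slope is b in U = U₀ + bG, where U is mucin uptake and G is sulfur grafted to chitosan. XPS instead reports

S = G + A + R,

where A is sulfur bonded to gold and R is other residue. Substituting S for G requires A + R to stay small or constant.

However, abundant thiol can apparently take the adsorbed polymer's place on the metal. Then A grows while chitosan disappears, and mucin meets a different surface. Both axes change meaning, so no sulfur subtraction can repair those points.

The regression must therefore be restricted to intact coatings. Since chitosan screens the substrate's photoelectrons, losing it lowers thickness and raises Au 4f, even before A becomes measurable. Measure dry thickness by ellipsometry, and exclude conditions thinner than a buffer-only sensor, using increased gold as confirmation. Also exclude any with a 162 eV thiolate component.

For the rest, estimate G ≈ S × f, where f is the S 2p area fraction near 164 eV, checking adsorption with a sensor treated without EDC/NHS. Fit U against G. If the surviving values barely exceed noise, report that b is undetermined.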